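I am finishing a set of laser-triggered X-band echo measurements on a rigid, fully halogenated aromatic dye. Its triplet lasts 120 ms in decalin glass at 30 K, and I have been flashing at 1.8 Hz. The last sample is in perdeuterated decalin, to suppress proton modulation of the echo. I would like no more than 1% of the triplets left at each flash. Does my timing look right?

It may now be too fast. The glass supplies part of the decay rate, so deuteration can prolong a triplet this slow even in a dye without hydrogen. Provisionally assume 160 to 170 ms, which lowers your limit, f ≤ 1/[τ ln(100)], to just under 1.3 Hz. That increase is uncertain for your dye, so measure it. Run at 0.8 Hz, record echoes out to one second after the flash, and fit the slow decay remaining after rapid spin thermalization. Use that lifetime to choose the final rate.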